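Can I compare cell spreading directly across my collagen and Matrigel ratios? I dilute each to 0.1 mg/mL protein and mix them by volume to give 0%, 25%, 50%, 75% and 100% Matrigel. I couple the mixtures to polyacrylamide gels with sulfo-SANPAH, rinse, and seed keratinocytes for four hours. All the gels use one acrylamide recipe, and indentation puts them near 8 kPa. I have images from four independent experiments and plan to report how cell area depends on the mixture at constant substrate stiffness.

Yes, you can. Mixing ratio becomes a mechanical problem when dilute collagen and Matrigel themselves form the gel that bears the load. Each then dilutes the other, fibrils lose connections, and the middle blends can be softer than either pure gel. Your proteins are a thin, rinsed coating on polyacrylamide. The polyacrylamide sets the bulk stiffness, and it was polymerised before any protein touched it, so the ordinary comparison applies.

1. Outline the cells with the same segmentation settings in every condition, preferably with the condition labels hidden. Check a sample of outlines by eye.

2. Apply the same exclusions throughout. Leave out cells that touch a neighbour or the image border, because their areas do not reflect free spreading or cannot be measured fully.

3. Calculate the median cell area on each gel. If an experiment has several gels with the same coating, average their medians. You will have four independent values for each mixture, however many cells you imaged.

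4. Plot those values against Matrigel percentage and join the points from each experiment. This shows whether the trend repeats even when overall spreading differs between days.

5. Fit an ANOVA with mixture as the factor and experiment as a block. Inspect the residuals, and use log area if their spread increases with the mean. If pure collagen is your reference, compare the other coatings against it with Dunnett's test.

6. Report the differences with confidence intervals, together with the acrylamide recipe and the measured modulus. Describe the percentages as those of the coating solution, since the proteins need not attach with equal efficiency.

You can then present the result as you intended, as the effect of coating mixture on keratinocyte spreading on substrates of about 8 kPa. Your existing indentation measurements support that description.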